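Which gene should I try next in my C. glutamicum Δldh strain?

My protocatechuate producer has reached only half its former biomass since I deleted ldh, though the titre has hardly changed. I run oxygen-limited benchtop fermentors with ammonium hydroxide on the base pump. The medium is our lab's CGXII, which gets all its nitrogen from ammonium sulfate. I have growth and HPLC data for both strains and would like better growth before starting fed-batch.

Most people would engineer another route for NAD+ regeneration, but urea alone may restore growth. Making less acid means receiving less ammonia, and urea's CO2 may help too, even with ample ammonium. Evidence is limited and the mechanism unproven, so run both strains with and without 5 g/L filter-sterilised urea, in replicate, with matched oxygen supply and acid ready. Your mutant already makes about double the product per biomass, so keep it. If growth recovers, compare both in fed-batch with urea on titre, yield and volumetric productivity, expecting a smaller advantage.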